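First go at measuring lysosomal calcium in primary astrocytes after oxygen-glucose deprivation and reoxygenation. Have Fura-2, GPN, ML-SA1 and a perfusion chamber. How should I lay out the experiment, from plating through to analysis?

I'd compare oxygen-glucose deprivation (OGD) with matched controls in calcium-free buffer, using separate coverslips for ML-SA1 and GPN. ML-SA1 reports TRPML1-mediated release, while GPN gives a rough estimate of the releasable store.

Shake off microglia, plate on poly-D-lysine coverslips, and use at about 70% confluence. For OGD, wash into deoxygenated, glucose-free medium and hold below 1% oxygen, giving controls the same washes with glucose in normal oxygen. Pilot two, four and six hours, and choose a duration that leaves over 80% viable. Start with one reoxygenation time, such as two hours, staggering coverslips to keep it constant.

During the last hour of reoxygenation, load 2 to 4 µM Fura-2 AM with 0.02% Pluronic for 30 minutes at room temperature, then wash and rest for 20 minutes. Collect 340/380 pairs every two seconds. Record two minutes in HEPES saline with calcium, one minute in calcium-free saline with 0.5 mM EGTA, then about five minutes in 20 µM ML-SA1 or 200 µM fresh GPN. Finish with 5 µM ionomycin plus calcium to confirm that cells can respond. Keep flow steady and include a DMSO switch, because astrocytes respond to shear.

Establish both responses in healthy cells first, lowering ML-SA1 if needed to leave room for an increase. Check that ML-SI3 blocks the ML-SA1 signal, and repeat both stimuli after 1 µM thapsigargin, since GPN can release ER calcium and OGD alters that store too. If ML-SA1 gives little, try ML-SA5 or GCaMP-TRPML1. LysoTracker and LAMP1 staining on sister coverslips will help show whether a smaller response reflects fewer or less acidic lysosomes.

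Subtract background at each wavelength, then measure resting ratio, peak rise, area and responder fraction per cell. Aim for three coverslips per condition from each of four or five independent cultures, and make the paired comparison with culture as your n.

Read the two responses together. Oxidants make TRPML1 open more readily, which can partly drain the store yet enlarge the ML-SA1 peak, so GPN down with ML-SA1 up suggests a sensitized channel. Reoxygenation may or may not do this, so if you see it, try reversing it with 5 mM N-acetylcysteine. Both falling suggests depletion without excluding sensitization, while ML-SA1 alone falling suggests inhibited or fewer channels.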